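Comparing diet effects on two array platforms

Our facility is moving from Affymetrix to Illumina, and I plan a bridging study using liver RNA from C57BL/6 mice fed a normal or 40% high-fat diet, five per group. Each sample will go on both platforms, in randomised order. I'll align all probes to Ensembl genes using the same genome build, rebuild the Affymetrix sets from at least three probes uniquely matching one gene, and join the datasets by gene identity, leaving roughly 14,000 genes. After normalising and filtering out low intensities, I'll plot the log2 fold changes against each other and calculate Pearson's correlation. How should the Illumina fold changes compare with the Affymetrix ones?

If your plot showed poor agreement despite clean array quality checks, I would look first at the join by gene identity. A unique match to a gene doesn't guarantee that both platforms measure the same transcript, so an Illumina probe could report one splice or polyadenylation variant while the Affymetrix set averages several. For that to spoil the comparison, though, diet would have to shift those variants differently in a large share of responding genes. Most expressed liver genes have a dominant transcript, and fixed differences in probe affinity largely cancel in a fold change. Your remapping also removes many ambiguous probes, and C57BL/6 matches the reference genome. I would expect scattered outliers from this, with the overall trend intact.

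The other way to be misled is through the correlation itself. Most genes will barely respond to diet, so their fold changes are largely measurement noise, which pulls Pearson's coefficient down even when both platforms work well. Your intensity filter limits this, and high-fat feeding should move enough liver genes to give a clear signal. Using the same RNA also means that variation between mice is shared across platforms.

You should see fold changes that agree well in direction and broadly in size, forming a diagonal with a diffuse cloud at the origin. As a rough estimate, expect a correlation of 0.6 to 0.8 after filtering, and higher among clear responders. The slope may depart somewhat from one, depending on background correction. Go ahead as planned, and check probe positions for any strongly discordant genes.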